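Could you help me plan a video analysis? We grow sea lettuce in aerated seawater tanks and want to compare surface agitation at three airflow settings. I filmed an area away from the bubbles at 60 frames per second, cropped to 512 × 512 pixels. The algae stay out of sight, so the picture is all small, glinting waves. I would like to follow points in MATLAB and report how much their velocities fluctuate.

Most people would first try the default Kanade-Lucas-Tomasi tracker, then shrink its window because the surface deforms. Yet even the default 31-pixel window with three pyramid levels can jump falsely, inflating variance. Small patches probably confuse similar wavelets, and coarse levels bring distant matches within reach.

Make the window much larger to pool many wavelets, and use one level to search nearby:

```matlab
tracker = vision.PointTracker('BlockSize', [129 129], ...
    'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
```

The loose 8-pixel forward-backward limit matters too, since 0.25 pixels can discard most water tracks.

Detect minimum-eigenvalue features on many frames and follow them 32 frames each way. Calculate v(t) = x(t+1) − x(t), then subtract the mean over all tracks in that movie.

These values rest on qualitative tuning with few movies. Try widths of 31, 65 and 129 on one clip, checking overlays, velocity spikes and track survival. Go smaller only if jumps stay equally rare.

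Report the result as image motion. Large windows smooth away fine movement, and surviving tracks tend to understate variance.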